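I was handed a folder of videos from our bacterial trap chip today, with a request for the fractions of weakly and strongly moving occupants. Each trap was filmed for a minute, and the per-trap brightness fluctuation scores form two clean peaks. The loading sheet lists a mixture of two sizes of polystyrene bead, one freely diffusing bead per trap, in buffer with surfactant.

Most people would fit two Gaussians and report the weights, and I think that is right here. I would hesitate with live flagellated cells, since tight traps can make one swimmer alternate between vigorous and slow spells, padding the apparent slow population. But these are freely diffusing beads. They have no flagella or swimming states, and each keeps its size and optical contrast throughout the video. I will fit the whole-recording scores, inspect the fit, and report both weights, resampling beads for the error bars.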